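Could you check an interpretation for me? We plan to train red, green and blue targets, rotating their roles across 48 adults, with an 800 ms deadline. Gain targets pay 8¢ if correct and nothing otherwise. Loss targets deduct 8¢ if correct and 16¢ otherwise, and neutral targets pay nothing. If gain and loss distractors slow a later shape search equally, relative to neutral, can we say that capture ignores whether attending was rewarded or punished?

Most readers would first ask whether one hue is simply more eye-catching, but rotating the roles takes care of that.

I'm more interested in the condition where both outcomes are negative and success is the milder one. Learning can follow the difference between acting and failing to act, so an outcome that the experimenter calls a punishment may work as a reward.

Subtract the payoff for a miss from the payoff for a correct answer. Your gain color gives +8¢, and your loss color also gives +8¢. Equal capture would probably reflect those equal incentives, although that account is still an inference. You would be making a claim about punished attention without ever having punished it.

Make that subtraction come out negative for the loss color. Set errors and timeouts to zero for all three colors. A correct loss response should then bring −10¢ with probability 0.8 and +10¢ otherwise, with the reverse for gain and zero for neutral. Start people at $10 and say only that money can be won or lost. Although skipping loss targets is now their best strategy, participants mostly go on responding.

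Accuracy will still be somewhat lower for loss, which could weaken learning, so keep a tally of correct responses per color and show the lowest next, breaking ties at random. At the end, ask what determined their earnings, and class any mention of color as awareness. Deliberate withholding predicts loss capture, especially in aware people, so test the interaction between awareness and distractor condition.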